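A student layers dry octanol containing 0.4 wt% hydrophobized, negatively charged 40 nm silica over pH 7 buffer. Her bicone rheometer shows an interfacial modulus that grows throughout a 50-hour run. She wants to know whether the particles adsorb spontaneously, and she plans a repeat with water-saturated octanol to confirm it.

A bicone senses particles resting on an interface as well as those attached to it.

**Why might the modulus grow without adsorption?** Water entering octanol appears to destabilize the particles, so aggregates accumulate on an interface that repels them.

**Would her repeat decide the matter?** No. Saturated oil supplies water immediately and may hasten settling.

**What should she do?** She should track haze and supernatant concentration for 50 hours in dry, partly wet and saturated oil, matching her cell, and compare pendant drop tension with a particle-free blank. Settling with unchanged tension suggests sediment, although sparse adsorption remains possible.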